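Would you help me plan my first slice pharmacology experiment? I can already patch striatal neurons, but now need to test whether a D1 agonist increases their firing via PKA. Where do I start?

Start by establishing the agonist effect in identified D1 neurons, ideally from a reporter mouse, since mixing in D2 cells will dilute it.

In current clamp with glutamate and GABA-A receptors blocked, deliver 500 ms steps from a consistent potential. Record a stable baseline, apply SKF 81297 (1 to 10 µM) for ten minutes, and compare spike counts and rheobase against interleaved vehicle recordings.

Next, repeat with SCH 23390 (1 to 10 µM) to confirm the receptor, then with PKI 6-22 (10 to 20 µM) in the pipette to test PKA. Bath H-89 is easier but less selective. Use one cell per slice and budget roughly five mice per group.

If the agonist does nothing, try perforated patch to preserve signaling and hold nearer −60 mV, where D1 excitation shows more readily.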